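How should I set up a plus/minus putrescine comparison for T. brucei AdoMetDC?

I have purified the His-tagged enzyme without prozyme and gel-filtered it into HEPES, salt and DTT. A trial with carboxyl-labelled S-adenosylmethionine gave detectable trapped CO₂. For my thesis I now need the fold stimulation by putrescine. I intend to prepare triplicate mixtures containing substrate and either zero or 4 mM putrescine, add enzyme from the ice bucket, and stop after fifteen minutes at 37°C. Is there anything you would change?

Preincubate the enzyme for about two hours at 37°C, both with and without putrescine, and then start the reactions with substrate. Activation appears to develop slowly, and using 4 mM does not guarantee speed. The two-hour treatment reportedly brings the stimulated activity to its maximum while leaving basal activity alone. With your order of addition, you would probably average over a period when much of the enzyme is still unactivated, and all three replicates could agree on a ratio that is too low.

At the bench, make up 50 mM HEPES (pH 7.2) containing 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Add enzyme to 20–40 µM, since it is feeble without prozyme, and leave the substrate out. Divide the solution, bring one half to 4 mM putrescine, and add the same volume of buffer to the other. Prepare enzyme-free blanks too. Cap everything for the two-hour incubation.

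Next, add a small volume of warmed labelled substrate, made up so that the treated half stays at 4 mM putrescine. Close each vial immediately with its CO₂ trap inside. Quench with acid within the linear range, collect the CO₂ and count it. For equal reaction times, your answer is:

Fold stimulation = (counts with putrescine − blank)/(counts without putrescine − blank).

If you vary substrate, take the ratio of kcat/Km values, which should be around twenty for the lone enzyme.

The two hours rests on a reported observation, and neither the cause of the delay nor the error from skipping the wait is established. You can check your batch by running brief assays on both halves after 0, 30, 60, 120 and 180 minutes. Look for a plateau with putrescine and a flat line without it, because a fading control would inflate your ratio. Do not use wild-type heterodimer for that check, as it hardly responds to putrescine anyway.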